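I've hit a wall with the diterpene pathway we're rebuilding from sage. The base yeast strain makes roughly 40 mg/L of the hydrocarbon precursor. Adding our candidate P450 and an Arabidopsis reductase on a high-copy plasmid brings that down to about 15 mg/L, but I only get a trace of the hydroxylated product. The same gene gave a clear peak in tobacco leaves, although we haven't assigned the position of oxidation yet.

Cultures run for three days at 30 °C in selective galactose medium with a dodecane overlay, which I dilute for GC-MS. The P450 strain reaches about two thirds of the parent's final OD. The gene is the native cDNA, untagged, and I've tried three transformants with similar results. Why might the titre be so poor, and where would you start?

I'd first check whether you're missing the product. Oxidised diterpenes can stay in the cells or medium and run poorly on GC. Extract pellet and acidified medium separately with ethyl acetate, silylate, and compare with your tobacco extract. Use LC-MS to look for diols and acids. If the P450 attacks a methyl group, three days in yeast may carry the alcohol on to the acid, 29.974 Da above the precursor.

If little turns up, suspect poor P450 expression plus burden. Lower growth alone would take 40 mg/L to about 27, so the missing precursor needn't mean conversion. Compare empty vector and reductase-only strains in the same medium, and blot a C-terminally tagged P450.

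Then try a codon-optimised gene, induction at 20 to 25 °C and a single integrated reductase, ideally from sage. Include a flask without dodecane now, since the overlay can pull precursor away from the P450. Meanwhile, scaled-up tobacco infiltrations could supply material for NMR.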